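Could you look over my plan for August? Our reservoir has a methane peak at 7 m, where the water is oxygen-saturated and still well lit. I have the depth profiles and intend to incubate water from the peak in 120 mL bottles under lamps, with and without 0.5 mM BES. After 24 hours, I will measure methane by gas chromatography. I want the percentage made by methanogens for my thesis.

Add RNA sampling before anything else, because these rates cannot supply that percentage. BES sometimes boosts methane production many-fold in oxygenated water. Control minus BES therefore equals eM − S, where M is methanogenesis, e is the fraction inhibited and S is stimulated production. Even a zero difference could conceal substantial methanogenesis.

1. Incubate extra water for filtration at 0 and 24 hours, giving priority to unamended samples. Quantify mcrA and methanogen 16S rRNA genes and transcripts, and establish detection limits.
2. Run both treatments in light and darkness. Include sterile-filtered water with and without BES to check for abiotic production.
3. Sacrifice triplicates at 0, 6, 12 and 24 hours, recording oxygen. Compare slopes with two-sided tests, since BES could move them either way.
4. Repeat on other dates, because stimulation varies too much for a fixed correction.

If sensitive assays find no methanogens, your thesis can argue that their contribution is minor. If mcrA is expressed and BES lowers production, conclude that they contribute, without assigning a percentage. Lacking molecular evidence, state only the net BES effect.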